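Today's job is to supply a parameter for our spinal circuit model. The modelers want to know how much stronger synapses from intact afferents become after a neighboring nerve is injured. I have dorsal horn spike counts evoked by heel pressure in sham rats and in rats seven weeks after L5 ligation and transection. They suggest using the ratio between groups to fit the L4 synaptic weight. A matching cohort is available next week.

That fit would credit every evoked spike to intact afferents. Yet cut L5 axons can sprout above the suture, pass around it and rejoin the sciatic nerve, reaching the foot in three to four weeks. At seven weeks, heel pressure may excite both populations, and the model would absorb any L5 contribution into an inflated L4 weight. Regrowth may vary with the surgery, so I have no fixed correction to subtract.

The parameter should come from the next cohort. In each rat I will examine the ligature's ventral side under magnification for translucent or white nerve, then collect baseline heel responses. Next I will free the stump, sever it along with every new strand at the old injury, and repeat the stimuli. At the end, sciatic stimulation must fail to activate centrally cut L5 dorsal root filaments, 30–50 µm thick, sampled throughout the root.

I will fit the responses obtained after cutting and send the baseline too, because losing spontaneous L5 discharge could itself change spinal excitability. Our existing counts get labeled as potentially mixed input.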